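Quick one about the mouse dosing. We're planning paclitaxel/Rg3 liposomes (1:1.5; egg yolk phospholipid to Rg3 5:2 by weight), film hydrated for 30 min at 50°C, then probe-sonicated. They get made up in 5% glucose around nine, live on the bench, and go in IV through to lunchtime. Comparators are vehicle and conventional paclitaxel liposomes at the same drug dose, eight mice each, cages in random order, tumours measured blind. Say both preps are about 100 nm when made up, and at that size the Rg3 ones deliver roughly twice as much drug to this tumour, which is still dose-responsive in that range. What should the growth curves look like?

Rg3 sits in the bilayer much as cholesterol does, with its sugars facing outwards and helping keep the surface hydrated. Since delivery depends on size, I did wonder about the vesicles clumping or fusing before the last injection. That is usually driven by salt, divalent cations, freezing or long storage, though, and 5% glucose is a standard isotonic, salt-free diluent for liposomes. Three or four hours at room temperature is unlikely to move either prep far from 100 nm, and random cage order keeps any slight drift from consistently falling on one group. Your morning schedule is fine.

So the curves should start together and fan out over successive doses, with vehicle growing fastest, conventional liposomes in the middle and Rg3 liposomes slowest, giving the smallest final tumours. Because the tumour is still dose-responsive, the Rg3 arm should behave roughly like a doubled tumour dose of paclitaxel. That needn't mean half the volume or outright regression, since the size of the gap depends on how steep the dose response is.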